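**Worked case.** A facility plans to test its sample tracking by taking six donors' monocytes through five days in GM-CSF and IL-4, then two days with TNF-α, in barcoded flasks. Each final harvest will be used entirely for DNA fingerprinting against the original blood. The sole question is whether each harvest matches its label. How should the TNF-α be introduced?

**Solution.** The simplest method, pipetting it into the flask, lets two consecutive treatments overlap. Where the older signal antagonises the newer, the cells make an incomplete transition. That is likely here, since IL-4 reduces the CCR7, chemotaxis and T cell stimulation obtained with TNF-α. Cells intended for those assays should be washed well and matured with only GM-CSF and TNF-α.

For the overlap to mislead, however, the measurement must depend on how mature the cells become. A DNA fingerprint is inherited, and a poorly matured cell identifies its donor just as well as a fully matured one. Add TNF-α straight to each flask at 20 ng/mL, and extract DNA two days later.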